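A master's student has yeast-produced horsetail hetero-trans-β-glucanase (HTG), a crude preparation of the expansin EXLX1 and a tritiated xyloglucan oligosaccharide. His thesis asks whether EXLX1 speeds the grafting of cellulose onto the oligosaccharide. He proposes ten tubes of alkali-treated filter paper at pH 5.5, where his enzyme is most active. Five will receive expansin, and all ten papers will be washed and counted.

**Why would equal counts in the two groups leave his question open?**

Stimulation by EXLX1 can be negligible at HTG's optimum even though it is marked around pH 4.5 and moderate at 6–6.8. Extra replicates at 5.5 cannot reveal what happens elsewhere. HTG may loosen cellulose adequately by itself at its optimum, but that explanation is untested.

**What should he run instead?**

He should cross expansin and matched buffer with pH 4.5, 5.5, 6.0 and 6.8 in triplicate. That takes 24 tubes, plus inactivated-enzyme blanks, and a second set for untreated paper. He should measure pH in complete mock mixtures and stop the reactions while all are still linear.

**How should he interpret an increase?**

He should report the difference and ratio of blank-corrected rates at every pH, since slow controls inflate ratios. A specific effect rises with dose, needs HTG, withstands excess albumin and is absent with soluble donors. The expected pattern rests on little evidence, so another protein preparation would need another scan.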